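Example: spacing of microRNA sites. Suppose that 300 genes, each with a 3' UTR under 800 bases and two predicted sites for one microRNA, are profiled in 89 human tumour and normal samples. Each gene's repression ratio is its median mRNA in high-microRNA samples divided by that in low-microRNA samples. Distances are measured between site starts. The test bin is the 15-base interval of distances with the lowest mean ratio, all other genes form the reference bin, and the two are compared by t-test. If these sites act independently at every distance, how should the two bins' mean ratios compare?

The obvious expectation is that the two means should be about equal. If the sites act independently, spacing has no effect on repression, so genes in any distance interval have the same expected ratio as the rest. The t-test should then be significant only about 5% of the time.

That reasoning requires the interval to be chosen without looking at the ratios. Here it was chosen because its mean was the lowest, so it must fall below the reference mean. The remaining question is whether the gap is large enough to mislead.

Distances of up to several hundred bases provide roughly 30 to 50 separate 15-base intervals, with an average of six to ten genes each. Suppose, for illustration, that ratios vary between genes with a standard deviation of 0.2. A bin of eight genes then has a standard error of about 0.07, and the lowest of 40 such bins will typically lie about two standard errors below the overall mean. A reference ratio of 0.90 could thus be accompanied by a test ratio of roughly 0.75 through chance alone.

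The t-test makes no allowance for this search. With 40 roughly independent bins, each having a 2.5% chance of being significantly low in a two-sided test, the chance of finding at least one is around 60%. Letting the boundaries slide raises it further, and the winning interval would move from one dataset to the next.

A fair test shuffles the distances among genes, repeats the whole search each time, and compares the real best interval with the shuffled winners. Alternatively, the interval can be fixed in advance or tested on separate genes.

As designed, the test bin will have the lower mean ratio, often with a nominally significant difference, even though no spacing is better than any other.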